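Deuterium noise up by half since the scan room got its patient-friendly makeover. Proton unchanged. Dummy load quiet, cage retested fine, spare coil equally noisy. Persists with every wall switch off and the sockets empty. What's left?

My best bet is new lighting electronics that stay powered with the switches off, producing interference at the deuterium frequency but not the proton frequency. Run noise-only scans while an electrician isolates these in turn:

1. Cut LED drivers, dimmers and sky panels at the breaker, possibly in the technical room. Use this as your noise reference, since wall switches may only select standby.
2. Disconnect both mains and batteries from emergency lights and exit signs, restoring them afterwards.
3. Isolate hardwired displays, speakers, cameras and blinds, and remove battery-powered sensors.

Confirm the culprit by reconnecting it. If it's the room lighting, arrange to scan with that breaker off, keeping patient and oxygen monitoring, ventilation, intercom and emergency lighting working. For a permanent fix, fit an MRI-rated replacement, or move its driver outside the cage and feed it through a penetration panel filter.

If the noise persists, look for new cables bypassing that panel, using a pickup loop with the spectrum analyser kept outside the room.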